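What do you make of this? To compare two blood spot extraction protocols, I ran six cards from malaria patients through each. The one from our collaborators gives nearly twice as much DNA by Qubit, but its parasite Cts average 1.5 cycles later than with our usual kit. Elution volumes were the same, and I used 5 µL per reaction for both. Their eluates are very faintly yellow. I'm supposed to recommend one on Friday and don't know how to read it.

I'd recommend your usual kit unless one more run changes the picture. The collaborators' eluates probably carry haem, which would explain both the yellow tint and the later Cts. Qubit mostly measures human DNA here, so a higher yield needn't mean more parasite template, and 1.5 cycles amounts to about threefold less signal.

Before Friday, run all twelve eluates neat and diluted fivefold, in duplicate on one plate. Dilution should cost about 2.3 cycles. If theirs shift noticeably less while yours behave, they are inhibited. If both shift as expected, their method probably recovers less parasite DNA. In that case, if it uses overnight heating in guanidine thiocyanate, try one hour instead, since long lysis can lose parasite DNA in low-density spots while raising human yield. For samples too weak to dilute, spike equal amounts of an unrelated control template into the eluates and water, and look for a delay.

If it is inhibition, try an extra wash, or BSA at about 0.4 µg/µL in the reaction. Using 2 µL of eluate may also help, but sacrifices template in low-density samples. Check the six paired differences too, in case one bad card is driving the average.

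Their protocol is worth adopting only if it then matches yours on weak positives and offers something else, such as lower cost or more human DNA for genotyping.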